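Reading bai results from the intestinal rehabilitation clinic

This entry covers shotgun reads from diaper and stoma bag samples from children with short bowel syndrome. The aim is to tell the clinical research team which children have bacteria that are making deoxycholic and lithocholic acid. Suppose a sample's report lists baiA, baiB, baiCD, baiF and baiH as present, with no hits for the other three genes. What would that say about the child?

That report would not establish production. Nearly all stools from these children give those five hits, including stools with almost no secondary bile acids. Work through these steps before entering a call.

1. Check the references. Our 80% identity cutoff requires a diverse set, including Clostridium scindens, Dorea sp. AM58-8, Eubacterium sp. c-25 and uncultured Oscillospiraceae (CAG:103, UBA11811). With fewer, a divergent baiE can go unseen. Add any missing references and rerun. Do not just lower the cutoff, which can pick up baiE-like genes outside complete operons.

2. Tabulate each gene against fecal bile acids in a subset containing both producers and non-producers. The non-producers matter most, since they reveal which genes give false positives.

3. If the five genes occur in both groups, try baiE as the deciding marker. In these children it is found only in stools rich in secondary bile acids, as are baiG and baiI. Confirm that it tracks the measurements in our samples before adopting it.

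4. Record baiG and baiI as support only, because gene sets vary. Strain c-25 makes deoxycholic acid with no baiG ortholog. The Oscillospiraceae clade that can contribute most gut baiE has a divergent BaiG and lacks baiI in its known operon.

5. If baiE is still absent, search the reads behind the five hits against a broad protein database that includes our references. This helps separate two possible explanations. Best matches to different enzymes in bacteria without the pathway point to cross-matching, while sparse, close matches to true carriers suggest too little depth to find baiE.

6. Enter a sample that still has only the five genes as "production not established." If the team needs a definite answer for that child, send an aliquot for bile acid measurement.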